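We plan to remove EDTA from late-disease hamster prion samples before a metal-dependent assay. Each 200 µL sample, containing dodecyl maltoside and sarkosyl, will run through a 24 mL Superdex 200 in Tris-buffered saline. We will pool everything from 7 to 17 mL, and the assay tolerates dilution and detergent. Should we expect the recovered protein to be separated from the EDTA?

Sticky particles that leave their solubilizer behind can be delayed on a column. Large prions can emerge near BSA, around 13–16 mL, probably because they adsorb until micelles release them. Labs report mixed results, so check by sedimentation whenever you want to assign a size.

Your question involves no size assignment, however, and your pool covers both the void and the micelle position. The protein lands in it whether or not that delay occurs. EDTA is a small solute and should emerge later, near the column's total liquid volume. Expect the separation to work, and collect 7–17 mL as planned.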